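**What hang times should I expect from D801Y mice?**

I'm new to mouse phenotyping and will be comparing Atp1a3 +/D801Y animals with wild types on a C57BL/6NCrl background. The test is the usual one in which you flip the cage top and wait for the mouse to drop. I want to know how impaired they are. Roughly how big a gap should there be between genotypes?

**Best answer**

Expect no significant gap, and don't take that as a clean bill of health. Hang these mutants from a thin rod and they come off far earlier than wild types, seldom making it to 60 seconds.

Watch what they do on the grid. Normal mice tend to roam. Mutants travel less and sometimes hook a hind paw or wind their tail around the wire, which probably helps keep them there. Film and score all three behaviors.

Then compare both tasks in the same animals, with a break between and half starting on each. Copy the full rod arrangement: metal, 3 mm thick, 36 inches long, between posts, 24 inches above a padded surface. Each mouse gets three attempts of up to a minute. Note when it falls, whether it gets its hindlimbs up and how far it goes. A mouse that reaches a post has succeeded.

Early falls on the rod alone tell you that grid time missed a deficit, which could be one of control or of strength. If you see that pattern, follow up with a grip meter and a grid trial lasting several minutes.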